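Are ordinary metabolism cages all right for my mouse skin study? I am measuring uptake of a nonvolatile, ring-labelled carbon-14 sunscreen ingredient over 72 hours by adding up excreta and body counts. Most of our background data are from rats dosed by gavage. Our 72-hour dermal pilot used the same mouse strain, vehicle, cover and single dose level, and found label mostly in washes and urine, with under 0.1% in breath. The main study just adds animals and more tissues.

Yes, go ahead. Open cages underestimate absorption when animals exhale label as CO₂, and neither rat results nor oral mouse results can exclude that after skin dosing. If those were all you had, you would need air traps. Your pilot, however, found negligible exhalation with the same species, route, dose and full duration.

Sum urine, cage rinse, feces, gut contents, tissues and carcass, then divide by the applied activity. List washed site skin as potentially absorbable and check for 90–110% recovery. Revisit the decision if you lower the dose or otherwise change conditions.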